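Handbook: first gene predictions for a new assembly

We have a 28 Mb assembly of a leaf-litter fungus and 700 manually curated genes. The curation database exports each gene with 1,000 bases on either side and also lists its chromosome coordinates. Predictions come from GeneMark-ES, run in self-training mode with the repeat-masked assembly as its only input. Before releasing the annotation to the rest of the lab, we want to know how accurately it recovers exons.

1. Check what the predictor learns from. When a program such as SNAP or GlimmerHMM is trained on exported genes, the surrounding DNA enters its model, and flank length needs tuning for each program. Here GeneMark-ES trains itself on the assembly and never reads the export. The 1,000 bases cannot affect its predictions, so leave that setting alone.

2. Run the program once on the whole masked assembly with the usual fungal settings. It estimates its coding and noncoding models from that sequence.

3. Compare predictions with the curated genes by chromosome coordinates. All 700 can serve for evaluation, because none of their annotations guided training.

4. Count only exons between each curated start and stop codon. Predictions elsewhere may be real genes that nobody has curated.

5. Accept an exon when both ends match, since one wrong boundary can change the protein. Divide the matches by the number of reference exons for sensitivity, and by the number of predicted exons for specificity.

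6. Release the annotation with both figures, so users can judge its reliability.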